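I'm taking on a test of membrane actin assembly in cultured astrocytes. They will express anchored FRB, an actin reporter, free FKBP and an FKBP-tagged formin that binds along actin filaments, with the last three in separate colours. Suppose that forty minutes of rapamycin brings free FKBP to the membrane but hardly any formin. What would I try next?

I'd be asking a molecule to work where it hasn't yet gone, which understates what it can do. Good Cas13 guide RNAs look poor in this way when they stay nuclear while their targets are cytoplasmic. My drug and anchor would evidently work, so I'd suspect that filaments were trapping the formin, as they seem to trap DAAM1. Giving up could cost me a perfectly active construct.

I'd try releasing it from actin, starting from the DAAM1 conditions of 500 nM latrunculin A and 1 µM rapamycin for 15–20 minutes. If I'm right, it should collect at the membrane as actin foci emerge. Then I'd wash out latrunculin with three quick changes of warm rapamycin medium and image regrowth immediately.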